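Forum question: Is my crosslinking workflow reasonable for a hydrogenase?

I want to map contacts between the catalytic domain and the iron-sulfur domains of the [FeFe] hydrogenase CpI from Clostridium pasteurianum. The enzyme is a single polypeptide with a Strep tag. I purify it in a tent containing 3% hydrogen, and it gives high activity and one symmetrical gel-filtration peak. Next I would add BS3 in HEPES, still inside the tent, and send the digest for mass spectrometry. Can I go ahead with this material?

Best answer: Crosslinks form between residues that lie close together when the reagent is added, so the data describe whatever survived purification. That becomes a problem when the contact of interest involves a separate, weakly attached subunit. E. coli formate hydrogenlyase, for instance, comes out of a hydrogen-containing tent active and monodisperse, yet almost devoid of its FdhF subunit. To examine that interface, you purify in air and accept some cofactor damage.

Your enzyme is one polypeptide. The domains you care about are covalently joined, so none of them can wash away on a column. Air would offer you no gain in retention, and it would destroy the catalytic cluster.

Keep your workflow as it is. Use degassed HEPES, try a few BS3 concentrations, and quench with Tris before removing the samples from the tent. Run a gel and digest the monomer band, so that links between two enzyme molecules do not get mistaken for links within one. Then map the linked residues onto the known structure and check their distances.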